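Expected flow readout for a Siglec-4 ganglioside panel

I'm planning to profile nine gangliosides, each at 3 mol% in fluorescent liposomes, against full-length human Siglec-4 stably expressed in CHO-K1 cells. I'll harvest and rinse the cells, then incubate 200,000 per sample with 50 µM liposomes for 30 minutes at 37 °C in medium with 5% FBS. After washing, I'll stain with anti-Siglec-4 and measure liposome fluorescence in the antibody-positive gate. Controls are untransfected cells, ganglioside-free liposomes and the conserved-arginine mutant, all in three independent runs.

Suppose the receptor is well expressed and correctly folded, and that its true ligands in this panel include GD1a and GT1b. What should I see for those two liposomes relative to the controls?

For a liposome to stay bound through washing, it needs several free Siglec-4 binding sites at once, so the question is how many are free on a CHO cell. Siglec-4 prefers α2-3-linked sialic acid, particularly on Galβ1-3GalNAc. CHO-K1 cells sialylate almost entirely in α2-3 linkage, and their O-glycans carry the same terminal sequence that makes GD1a and GT1b ligands.

Those neighbouring glycans would have to occupy most receptors to erase the signal, and that is likely here. Their effective concentration at the membrane is plausibly millimolar, above the receptor's dissociation constant for such glycans. Your liposomes supply only 1.5 µM ganglioside in total, about half of it facing outward. Multivalency helps once contact is made, but Siglec-4 has only five Ig domains and lacks the long reach that helps Siglec-1 escape its own glycocalyx. Rinsing will not remove these ligands, and antibody staining will look good whether or not the binding site is occupied.

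Serum adds a second competitor, since FBS is rich in sialylated fetuin. At 5% it could reduce binding further, although soluble competition is probably less important than the cell's own surface and is easily avoided.

I would expect GD1a and GT1b liposomes to sit at or only slightly above the ganglioside-free, untransfected and arginine-mutant controls, despite being true ligands. None of your controls distinguishes that from a lack of recognition. Pretreat the cells with a broad-specificity sialidase, wash it out thoroughly so that it cannot digest the gangliosides, and bind in serum-free buffer with BSA, keeping mock-treated cells alongside. Both liposomes should then rise above background on wild-type Siglec-4 but not on the mutant. If they remain weak, test Siglec-4-Fc on beads, ideally made in sialylation-deficient cells, before scoring any ganglioside as negative.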